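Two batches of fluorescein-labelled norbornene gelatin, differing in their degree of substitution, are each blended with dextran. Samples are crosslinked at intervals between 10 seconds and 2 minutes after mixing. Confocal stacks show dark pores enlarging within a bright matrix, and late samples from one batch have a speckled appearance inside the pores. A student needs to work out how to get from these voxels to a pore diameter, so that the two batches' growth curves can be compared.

These images arise when the blend separates into a labelled gelatin phase and an unlabelled dextran phase. The dark domains grow and merge, and droplets of gelatin can be stranded within them. Crosslinking preserves that arrangement. Droplets and walls carry the same dye, so accurate segmentation calls both matrix.

Consider a spherical pore of diameter D. A point at radius r lies D/2 − r from the wall. This distance peaks at the centre, and doubling the peak returns D.

Now add a central droplet of diameter d. The distance to matrix becomes the smaller of D/2 − r and r − d/2. It peaks where these are equal, at r = (D + d)/4, and doubling that peak distance gives (D − d)/2. However small the droplet, about half the diameter is lost. Displaced droplets do less harm, and local thickness is also biased downward because it too fits empty spheres. The speckled batch can therefore appear to stall while its walls keep moving apart.

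Removing the droplet removes the second distance and restores D, which leads to this procedure.

1. Examine pore interiors at all depths in both batches.
2. Correct depth attenuation, segment, and retain that mask for phase fractions.
3. Identify matrix components wholly surrounded by pore using 3D connectivity, because a sectioned strut resembles a droplet. Judge boundary components visually.
4. Relabel confirmed droplets as pore in a second mask, and log their volume fraction.
5. Calculate calibrated diameters from both masks for all samples. Specify whether you use twice the maximum distance or the volume-weighted mean from local thickness.
6. Measure between walls manually in speckled and clear stacks, the latter giving the offset between methods. This tests a correction that is derived but not experimentally established. Use marked manual values where droplets and walls are inseparable.
7. If pores exceed the stack depth, acquire deeper stacks or use in-plane widths everywhere.
8. Replot both growth curves. Any gap that closes was caused by inclusions.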